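When you uncouple cyanobacterial thylakoids by stripping F1 with EDTA to increase NADPH production, it is natural to treat the dose-response plateau as the best rate available. In Synechocystis PCC6803 thylakoids at 30 °C and 50 µmol photons m⁻² s⁻¹, stripping gains only about a third, with no improvement from 2.5 to 10 mM EDTA. Yet membranes stripped at 10 mM are limited by a shortage of phycobilisomes, their light-harvesting antennae. Already depleted by isolation, these are barely detectable after stripping. Adding them back roughly doubles the rate, to about twice that of unstripped, reconstituted membranes and close to what those reach with 5 µM FCCP.

The gain from EDTA likely comes from protons leaking through Fo. The plateau may reflect further antenna loss cancelling further uncoupling, but that isn't established, and uncoupling could already be sufficient at 2.5 mM.

To strip the membranes, suspend them at 20 µg chlorophyll/mL in 10 mM sodium phosphate (pH 7.5), 5% sucrose, 5% betaine and 5 mM ascorbate. Incubate with 10 mM EDTA for one hour at 4 °C, then sonicate on ice six times for 30 seconds at 50% duty. Wash twice (150,000 × g, one hour), replacing EDTA with 10 mM MgCl₂.

Then add purified phycobilisomes containing 18 µg phycocyanin and 9 µg allophycocyanin per 5 µg chlorophyll in each milliliter. Doubling this dose gives no further gain. Incubate for 20 minutes in darkness at room temperature and pellet to remove unbound antennae. Reconstitute unstripped controls too, because they also speed up with added phycobilisomes. Follow A340 at 5 µg chlorophyll/mL with 10 µM ferredoxin, 1 µM ferredoxin-NADP⁺ reductase and 2 mM NADP⁺. Ferredoxin inhibits at 20 µM and above. Keep stripped, reconstituted membranes dark at 4 °C until use. Unprotected at 30 °C, they lose about two thirds of their activity in a week of darkness and decline faster in light.

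Start with this recipe for other cyanobacteria or light intensities, but don't assume the same gain. The add-back does not apply to plant or green algal thylakoids, which lack phycobilisomes. Stripping cuts ATP production, so leave F1 on if the membranes must also supply ATP.

Whether milder stripping works as well after reconstitution isn't established. If you want a gentler treatment, compare 0, 2.5 and 10 mM EDTA with identical sonication, washes and reconstitution, then add 5 µM FCCP to reveal any remaining coupling. Otherwise, strip at 10 mM and add phycobilisomes back before judging how much stripping has gained.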